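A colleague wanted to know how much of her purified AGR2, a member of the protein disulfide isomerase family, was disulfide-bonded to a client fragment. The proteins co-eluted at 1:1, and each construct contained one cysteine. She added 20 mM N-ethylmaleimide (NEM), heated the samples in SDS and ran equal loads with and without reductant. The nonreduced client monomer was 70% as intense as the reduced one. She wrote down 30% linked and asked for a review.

Such a difference arises because linked protein leaves the monomer band and returns on reduction. The comparison underestimates linkage when a nearby resolving cysteine escapes NEM and attacks the bond during unfolding, as can happen with two-cysteine active sites. Here each protein has only one cysteine, so a linked pair has no spare thiol, and NEM caps the unlinked molecules. Her calculation stands: 1 − 0.70 gives 30% linked. She can report that figure and reasonably describe the remainder as noncovalently associated, without making any mutants.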